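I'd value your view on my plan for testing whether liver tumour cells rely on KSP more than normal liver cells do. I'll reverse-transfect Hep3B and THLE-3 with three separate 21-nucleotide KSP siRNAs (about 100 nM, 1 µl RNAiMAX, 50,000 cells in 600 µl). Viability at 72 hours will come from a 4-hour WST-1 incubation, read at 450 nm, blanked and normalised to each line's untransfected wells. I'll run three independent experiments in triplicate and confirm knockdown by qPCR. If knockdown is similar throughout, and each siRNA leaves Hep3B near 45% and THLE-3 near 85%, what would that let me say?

WST-1 responds to cellular reducing activity, so it reflects cell number and metabolism together. Killing, arrest and transfection stress can all lower it.

If KSP did not matter, any loss would probably come from the lipid or RNA. Untransfected wells cannot reveal this, and three agreeing siRNAs exclude only sequence-specific effects. However, delivery would have to cost Hep3B over half its signal while largely sparing similarly transfected THLE-3. Although 100 nM is generous, the lipid dose is ordinary and 21-nucleotide duplexes are usually tolerated. A rough loss of 5–20% is more plausible. That could explain the THLE-3 dip, but is unlikely to explain the 40-point gap. A matched non-targeting siRNA would measure it.

Division rate matters more to the interpretation. KSP acts in mitosis, so slow or confluent cultures lose less signal. Roughly one doubling forgone gives 45%, while a quarter of a doubling gives 85%. A starting cell count and final control counts would show how much growth explains.

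The result would support Hep3B being more sensitive than THLE-3 to KSP knockdown over 72 hours, most likely through an on-target effect. That greater reliance may simply reflect faster division, and applies to this tumour line and this immortalised line rather than liver cells generally.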